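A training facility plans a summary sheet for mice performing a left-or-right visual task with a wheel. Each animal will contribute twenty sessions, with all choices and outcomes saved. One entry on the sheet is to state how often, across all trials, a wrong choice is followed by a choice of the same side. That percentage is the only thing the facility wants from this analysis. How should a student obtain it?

**1. What would most people try first, and how is it done?**

They would simply count. For each mouse, find every error that has a following trial in the same session, and call the total E. Count the cases R in which the next choice is on the same side. The repetition rate is 100 × R/E.

**2. When would a figure pooled like this be misleading?**

It would mislead if it were taken to show how mice react to making an error. Trained mice repeat errors in pooled data, probably because they sometimes disengage and stay on one side, whereas trials classed as engaged lean toward switching. A question about reactions to errors therefore calls for splitting trials by engagement.

**3. Does that change the facility's calculation?**

No. The sheet asks how often repetition occurs across all trials, and a repeat counts whatever caused it. Removing disengaged trials would give the rate for a subset that the facility did not ask about. The student should enter 100 × R/E for each mouse, give E beside it, and label it as the overall frequency of repeating a side after an error.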